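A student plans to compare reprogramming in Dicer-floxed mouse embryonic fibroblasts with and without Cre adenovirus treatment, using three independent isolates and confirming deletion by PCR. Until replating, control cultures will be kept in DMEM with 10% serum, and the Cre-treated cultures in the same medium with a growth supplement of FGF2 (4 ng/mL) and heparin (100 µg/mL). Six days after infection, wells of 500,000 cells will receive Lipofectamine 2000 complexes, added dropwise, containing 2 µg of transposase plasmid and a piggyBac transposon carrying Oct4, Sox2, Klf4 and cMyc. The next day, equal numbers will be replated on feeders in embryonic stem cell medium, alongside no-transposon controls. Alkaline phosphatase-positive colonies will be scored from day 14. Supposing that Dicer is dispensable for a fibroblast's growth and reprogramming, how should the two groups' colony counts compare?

Lipofectamine 2000 works by binding negatively charged DNA to cationic lipid, forming complexes that attach to the cell surface, partly through heparan sulfate proteoglycans. Heparin is a highly sulfated polyanion that competes for the lipid, blocks attachment and can displace the DNA. At 100 µg/mL, a well holding roughly 2 mL contains about 200 µg of heparin against a few micrograms of DNA. Because the supplement remains until replating, the complexes are dropped straight into this excess, and only in the Cre-treated wells.

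Could those cells therefore receive much less transposon? They almost certainly will. Adenovirus exposure six days earlier might have a modest effect, and Dicer loss is assumed to leave growth intact, but this much heparin should largely abolish lipofection. Replating equal numbers into the same medium cannot repair the difference, because delivery has already failed. Neither the deletion PCR nor the no-transposon controls would reveal it.

The Cre-treated group should thus give far fewer colonies than controls, possibly none, even though Dicer is dispensable. The result would falsely suggest that reprogramming requires Dicer.

The student should culture both groups in the same medium, omitting heparin or washing it out thoroughly before transfection, and include a fluorescent reporter to compare delivery. With delivery matched, the two groups should give similar colony counts.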